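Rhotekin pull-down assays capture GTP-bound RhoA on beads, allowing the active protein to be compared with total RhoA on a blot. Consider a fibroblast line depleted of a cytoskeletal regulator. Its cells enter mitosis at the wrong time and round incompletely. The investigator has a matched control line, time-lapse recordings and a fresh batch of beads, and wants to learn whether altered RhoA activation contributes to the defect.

Enrich both lines in G2 before making the lysates. Beads collect active RhoA from every cell in the dish, so a change restricted to one phase is diluted by cells in the others. With otherwise equal activity, a k-fold rise in a fraction f of cells gives a ratio near 1 + f(k − 1). Even a tripling in 10% of cells yields a band only 1.2 times as strong, a difference that blots resolve poorly. The customary serum starvation is no remedy, since it depletes G2 cells.

Prepare three sets of dishes per line. Hold one in G2 with about 9 µM RO-3306 for 16–20 hours. Hold another at G1/S with two 16–18 hour blocks in 2 mM thymidine, separated by an 8–9 hour release. Let the third cycle in vehicle. These are starting conditions, so use DNA content to find the shortest nonlethal treatments that enrich both lines similarly. Keep serum constant, and arrange for all dishes to finish together at matched, subconfluent density.

Harvest G2 dishes directly from the block, because any recovery period may let one line reach mitosis first. Lyse quickly on ice, clarify, and add equal protein to the beads at once. Incubate cold, wash, and blot bound and input RhoA. Compare the bound-to-input ratio between lines within each condition, using at least three independent experiments.

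Reserve lysate to verify G1/S by cyclin E, G2 by cyclin B1 with low phospho-histone H3, and survival by low cleaved caspase 3. Measure phosphorylated relative to total myosin light chain as well.

If RhoA is elevated, test whether Y-27632 or 5 µM blebbistatin restores rounding, including in freely dividing cells, because arrest itself can change signaling. Support for G2 as the critical phase is limited, and the other fractions help check whether these fibroblasts differ elsewhere.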